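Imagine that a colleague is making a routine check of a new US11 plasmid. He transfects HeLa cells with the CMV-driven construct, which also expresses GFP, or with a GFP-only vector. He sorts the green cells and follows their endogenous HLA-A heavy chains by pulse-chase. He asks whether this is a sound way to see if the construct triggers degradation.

Compare the fraction of labeled heavy chain lost during the chase in the two sorted populations, just as he intends. False resistance is a concern when class I is itself overexpressed from a co-transfected CMV plasmid, since it can then survive despite binding US11. His HLA-A comes from the cells' own genes, so there is no plasmid-driven excess to reduce. Only the effector is being overproduced, which suits the question of whether degradation occurs. The plan is sound, and he should run it unchanged.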